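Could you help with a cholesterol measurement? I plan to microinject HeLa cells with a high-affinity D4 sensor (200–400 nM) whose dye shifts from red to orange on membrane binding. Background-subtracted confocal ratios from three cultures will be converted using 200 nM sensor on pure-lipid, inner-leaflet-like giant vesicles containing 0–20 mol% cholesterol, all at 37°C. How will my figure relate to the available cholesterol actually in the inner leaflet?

Let's follow the cell from the moment the needle enters. Calcium leaks in, and lipids may scramble near the wound, but a gently injected cell reseals within seconds to a minute or so. If we allow several minutes at 37°C and exclude blebbing or leaking cells, we should be imaging a nearly resting membrane.

Meanwhile, the sensor starts binding. Could it draw cholesterol inward? At 300 nM in roughly 2 pL, we have about 400,000 sensors, against tens of millions of inner-leaflet cholesterol molecules even at 1 mol%. The cell has little to compensate for.

The sensor also meets cytosolic proteins that our vesicles lack. To mislead us, these would have to capture much of it, shift its colour or cover much of its target. D4 has no obvious cytosolic partner, the colour change depends on membrane insertion, and weakly bound proteins should compete poorly with a high-affinity probe. Cholesterol held tightly by proteins is unavailable anyway, so we should not be counting it.

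We can therefore expect your figure to approximate available inner-leaflet cholesterol, without a large systematic bias, provided the ratios fall on the responsive part of the curve. We should report it as vesicle-equivalent mol%, recognising that total leaflet cholesterol may be higher.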